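To obtain berberine from broth containing its precursor, canadine, one can simply heat the broth. Deciding when to stop is harder. Most of the precursor is gone within hours, while product keeps accumulating for a day or more, probably from partly oxidised intermediates. Only measuring berberine tells how much has been made.

Immunologists ranking donors' responses to IL-13 face a similar difficulty. A shortened receptor triggers the first signal, phosphorylation of STAT6, while suppressing later responses, so a poor responder can rank highly. The mechanisms are unrelated, but each convenient measurement leaves part of the requirement untested.

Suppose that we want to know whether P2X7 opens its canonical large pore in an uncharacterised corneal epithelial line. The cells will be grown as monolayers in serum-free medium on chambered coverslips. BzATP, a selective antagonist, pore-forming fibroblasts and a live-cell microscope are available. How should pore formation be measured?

We must select a visible sign for an unseen function, and any sign that an incomplete response can produce will exaggerate success. The full function here is passage of cations up to about 900 Da. Admitting little ethidium is comparable to losing canadine or phosphorylating STAT6, and could earn restricted cells the label of pore formers.

Indeed, corneal monolayers can equal fibroblasts in the proportion taking up ethidium while excluding the larger TO-PRO-3. This is known from just one line, and the route of ethidium entry is unsettled, but it makes ethidium alone insufficient.

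Test the two dyes in parallel wells of both cell types, using vehicle, 100 µM BzATP, and BzATP with antagonist. Image every few seconds for at least 20 minutes at 37°C. Call attached cells positive above that dye's vehicle mean plus three standard deviations, and compare both percentages and times to first uptake. A canonical pore is supported when both dyes enter and the antagonist suppresses them.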